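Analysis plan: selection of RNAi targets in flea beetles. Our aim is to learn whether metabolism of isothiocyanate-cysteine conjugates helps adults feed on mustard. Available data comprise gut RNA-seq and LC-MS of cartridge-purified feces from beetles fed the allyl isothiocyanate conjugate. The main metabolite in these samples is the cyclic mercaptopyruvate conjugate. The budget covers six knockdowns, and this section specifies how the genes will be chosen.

Gene ranking will wait until the nitrogen is traced. An aminotransferase-only shortlist could waste every knockdown, because cleanup can generate this metabolite from its nitrogen-retaining 4-amino analogue. Evidence covers just one beetle and sulforaphane, so we will search fresh, unpurified extracts for an earlier peak 0.984 Da lighter, then feed [¹³C₃,¹⁵N]cysteine-labeled conjugate.

A four-dalton shift in that peak will put amino-group oxidizing enzymes, including L-amino acid oxidases, first, subject to oxygen dependence in gut extracts. Its absence from fresh samples and brief incubations, together with keto acid dependence, will select aminotransferases.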